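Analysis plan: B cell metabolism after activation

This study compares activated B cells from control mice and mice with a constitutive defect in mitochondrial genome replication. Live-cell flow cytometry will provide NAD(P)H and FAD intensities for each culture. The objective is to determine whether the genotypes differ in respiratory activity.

Interpret FAD/(NAD(P)H+FAD) only alongside resting controls and an oligomycin challenge. Unlike acutely inhibited cells, chronic mutants may retain resting NAD(P)H levels after activation and so score higher while respiring less. For each genotype and activation state, we will report both channel medians after 45–60 minutes with or without glucose. We will then add oligomycin, titrated around 10 µM, and subtract baseline NAD(P)H from its plateau. An elevated ratio with a negligible increase will suggest impairment. Because published findings are inconsistent, we will check that interpretation against oxygen consumption.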